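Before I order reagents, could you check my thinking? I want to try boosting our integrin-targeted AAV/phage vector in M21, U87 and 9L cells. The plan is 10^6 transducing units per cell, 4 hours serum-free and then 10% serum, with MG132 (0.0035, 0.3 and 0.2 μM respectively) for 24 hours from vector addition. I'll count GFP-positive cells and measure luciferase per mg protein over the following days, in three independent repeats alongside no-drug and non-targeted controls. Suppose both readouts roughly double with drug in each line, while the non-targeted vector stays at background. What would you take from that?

The two readouts complement each other: GFP tells you that more cells express detectably, and luciferase per mg tells you that output has risen relative to the amount of cell material. The non-targeted vector staying at background means the drug hasn't opened a detectable route around integrin targeting.

My first thought is whether MG132 could simply be protecting the reporter proteins from degradation. For that to explain the result, it would have to preserve both substantially at the time you measure them. GFP is already long-lived, so it has little to gain. MG132 is reversible and comes off at 24 hours, and firefly luciferase turns over within hours, so any protected surplus should fade over the following day. A doubling in both on the later days doesn't fit that explanation well.

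I'd take it that MG132 improves transgene expression from your targeted vector about twofold in all three lines while preserving its targeting. That is consistent with the proteasome limiting productive transduction, though these readouts don't identify the step at which it acts.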